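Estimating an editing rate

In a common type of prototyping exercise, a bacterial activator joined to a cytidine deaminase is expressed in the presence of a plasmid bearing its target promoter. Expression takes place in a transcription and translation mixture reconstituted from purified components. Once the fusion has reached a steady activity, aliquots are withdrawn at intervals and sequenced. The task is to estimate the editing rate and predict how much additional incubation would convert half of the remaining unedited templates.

Plot −ln(1 − f) against time, where f is the edited fraction, and take the slope as the rate k. Half of the remaining templates will convert in a further ln(2)/k, provided activity holds, which a straight plot supports over the sampled interval.

Such extrapolation is unsafe in growing bacteria, whose editing can turn downward after roughly a day, most likely because mutated lineages multiply more slowly. A reconstituted mixture has no cells and does not replicate the plasmid. Edits carry no competitive cost, so ordinary accumulation kinetics apply.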